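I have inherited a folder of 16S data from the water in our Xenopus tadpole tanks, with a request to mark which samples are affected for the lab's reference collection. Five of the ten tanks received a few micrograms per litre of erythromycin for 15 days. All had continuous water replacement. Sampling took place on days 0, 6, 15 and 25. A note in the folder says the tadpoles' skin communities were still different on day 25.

I cannot borrow the skin result, because water may lose its shift within a week of washout. Day 6 is also doubtful, since low doses can take two weeks to register. Those timings come from limited fish evidence, so I need to measure them here.

I will run PERMANOVA on equal-depth Bray–Curtis dissimilarities within each date, and compare treated-to-control distances with control-to-control and baseline distances. Only dates with clear excess divergence get marked affected. Control-like dates get "no detectable disturbance", borderline ones stay uncertain, and dosing history gets its own column.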